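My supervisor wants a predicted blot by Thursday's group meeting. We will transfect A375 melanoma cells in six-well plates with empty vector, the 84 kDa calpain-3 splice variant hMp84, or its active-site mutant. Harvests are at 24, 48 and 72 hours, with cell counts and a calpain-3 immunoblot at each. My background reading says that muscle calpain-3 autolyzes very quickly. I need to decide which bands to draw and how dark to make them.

Drawing a nearly vanished wild type beside a massive, clean mutant band would greatly exaggerate the difference. That picture belongs to the muscle isoform. The mutation removes only self-cleavage, and this variant in melanoma cells apparently gets cut regardless.

For 24 hours, I'll draw substantial, roughly equal 84 kDa bands. Both lanes get the same fragments, including a major one near 60 kDa, equal or somewhat lighter in the mutant. The large difference belongs in the cultures, where I expect cell loss and detachment essentially only with wild type. Its protein may be gone from attached cells by 72 hours, so I'll blot floating cells separately.

The support is qualitative, and cutting by other proteases is an inference. I'll check by dividing fragment signal by fragment plus 84 kDa signal. No change in the mutant points to other enzymes, a partial drop to both routes, and complete loss to hMp84's own activity. Direct denaturing lysis will control for extraction damage, and substrate cleavage will test whether the mutant is really inactive.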